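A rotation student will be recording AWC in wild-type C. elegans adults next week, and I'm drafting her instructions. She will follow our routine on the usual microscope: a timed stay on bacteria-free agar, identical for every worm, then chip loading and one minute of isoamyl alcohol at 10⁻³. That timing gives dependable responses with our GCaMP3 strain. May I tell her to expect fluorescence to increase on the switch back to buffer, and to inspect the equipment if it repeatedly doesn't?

The one thing I would look for before approving those instructions is how the worms reach the chip. Adults lifted from a lawn and imaged at once can give flat AWC traces on perfectly good equipment. Reports of this vary by laboratory, which makes a local comparison of fed and starved worms worthwhile when a protocol is new. Yours already includes a uniform stay without bacteria, with timing that works on the very microscope she will use. Both your prediction and your troubleshooting advice are therefore sound.

Have her follow the routine and note transfer and recording times as she goes. If several correctly timed animals give nothing, she should confirm that the nose is exposed to the stream, that the cell body is in focus, and that no bubble blocks a channel. Next she can verify valve switching with dye and prepare a fresh odor dilution.

Leave the preparation unchanged, and write in her instructions that AWC should brighten when the odor gives way to buffer.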